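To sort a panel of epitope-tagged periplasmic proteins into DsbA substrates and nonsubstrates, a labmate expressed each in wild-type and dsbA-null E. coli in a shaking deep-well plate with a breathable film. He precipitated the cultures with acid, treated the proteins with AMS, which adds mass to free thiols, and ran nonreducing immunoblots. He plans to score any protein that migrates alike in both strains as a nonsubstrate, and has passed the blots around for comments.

An unshifted band cannot support that verdict. The blot shows whether a disulfide had formed by harvest, and in aerated wells some true substrates acquire theirs without DsbA, probably by air oxidation.

He should repeat the panel with both strains lightly inoculated into screw-cap tubes, filled to exclude air and sealed, while running the plate alongside. Spare tubes will show when cultures reach OD600 0.4 or begin to slow. He should then transfer 1.8 mL from each freshly opened tube into 200 µL of ice-cold 100% (w/v) TCA and wait at least 20 minutes on ice before preparing the AMS samples.

For each lane, he should calculate oxidized band / (oxidized + reduced bands), comparing strains only within the same oxygen condition. A reproducible 1.5-fold drop marks a candidate, and a missing band may indicate degradation.

The effect is documented for only a few proteins, so he should verify that OmpA shifts most in the sealed mutant. A protein that shifts only there may still fold adequately without DsbA in air.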